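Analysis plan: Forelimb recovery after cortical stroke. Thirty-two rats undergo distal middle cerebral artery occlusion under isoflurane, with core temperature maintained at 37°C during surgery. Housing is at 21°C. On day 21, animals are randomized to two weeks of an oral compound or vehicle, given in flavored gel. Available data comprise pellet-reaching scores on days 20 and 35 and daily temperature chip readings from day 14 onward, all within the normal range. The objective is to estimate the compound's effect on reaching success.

We considered whether cooling after anesthesia could influence the treatment estimate. That problem arises in the first hours after isoflurane, when rats moved from a heated pad to a cool cage can drop by a few degrees. A drug given around that time acts on a cooled brain, even if the groups have matching temperatures. Here, allocation and dosing begin three weeks after surgery and involve no anesthesia. Any surgical cooling will have ended long before, and its influence on the lesion is part of the baseline variation handled by randomization.

The conventional analysis therefore applies. We will regress day 35 reaching success on treatment group and day 20 success, with one observation per rat. The treatment coefficient and its 95% confidence interval will be the primary result. Scorers will be blinded, animals will be analyzed as allocated, and losses will be reported by group. We will inspect residuals to check model fit.

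Daily temperatures will be summarized descriptively. No adjustment for postoperative temperature or additional warmed cohort is required.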